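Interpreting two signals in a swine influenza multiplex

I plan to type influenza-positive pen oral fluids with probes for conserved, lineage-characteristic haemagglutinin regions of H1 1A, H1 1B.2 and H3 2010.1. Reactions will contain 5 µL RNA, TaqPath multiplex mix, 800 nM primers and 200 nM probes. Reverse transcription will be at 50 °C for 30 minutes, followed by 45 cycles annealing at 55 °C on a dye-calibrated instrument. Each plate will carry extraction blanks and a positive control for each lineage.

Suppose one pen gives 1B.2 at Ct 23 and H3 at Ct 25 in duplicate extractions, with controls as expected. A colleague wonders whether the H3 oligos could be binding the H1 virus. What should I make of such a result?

If a report of two lineages proved wrong despite good controls, the likeliest blind spot would be the field virus's sequence. Blanks test for contamination, and positive controls test reference material, but neither shows how the H3 oligos behave on this particular H1.

For cross-binding to explain the result, both H3 primers would have to prime on that virus in the right orientation and spacing, and the H3 probe would have to bind between them. Annealing at 55 °C with 800 nM primers tolerates a few mismatches, but H1 and H3 are highly divergent haemagglutinins, and these regions were chosen to distinguish lineages. A two-cycle gap also implies only a roughly fourfold difference in apparent template, assuming similar assay performance. Heavily mismatched oligos would be expected to give no signal or a very late one, so Ct 25 is far too strong for this to be a plausible explanation.

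A false call could also arise from carryover into a sample tube that spared the blanks. However, trace contamination usually produces late, erratic signals. It would take substantial contamination of the original fluid, or nearly equal contamination of both extractions, to reproduce Ct 25, and nothing here suggests either. By comparison, a rope collects fluid from many pigs, and co-circulation of H1 and H3 is common in swine.

The result should be read as true detection of both H1 1B.2 and H3 2010.1 RNA in the pen. It does not establish that any individual pig carries both or that reassortment has occurred, and the small Ct gap between different assays does not reliably rank their abundance. Sequencing could characterise the viruses further, but is not needed to report a mixed detection.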